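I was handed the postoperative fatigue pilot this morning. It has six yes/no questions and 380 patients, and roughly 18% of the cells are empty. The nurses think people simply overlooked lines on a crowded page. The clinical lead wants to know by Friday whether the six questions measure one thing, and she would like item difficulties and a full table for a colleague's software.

My first impulse is to predict each blank from a Rasch model and round it. But a patient with a 70% chance of yes would then always get yes. The Q1 fit test compares observed and expected item counts within score groups, and it would detect that step. Refitting would not absorb it. With this many gaps, I could reject a good scale about half the time, even if the nurses are right. Rounded patient means are no escape, since they can pass Q1 while inflating variance and reliability.

So I will first fit every observed answer by marginal maximum likelihood, leaving the gaps alone, and run Q1. Scalability H will come from pairwise tables. I expect somewhat lower reliability and a modest excess of false rejections.

For the colleague, I will estimate each patient's level θ and each difficulty δ, compute p = 1/(1 + exp(δ − θ)), and enter yes when a uniform random number between zero and one falls below p. Only patients with at least four answers qualify. The rest keep their answers and their blanks, which I must explain. The difficulties I report will come from the first fit, because even random draws can distort their spread.

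Next I will repeat Q1 on complete forms, purely as a fit check. If fatigue influences skipping, which these data cannot exclude, that subset gives biased estimates.

Before blaming any question, I will simulate many datasets from my fit and delete answers at our rates, once randomly and once more often at low θ. I will also try high θ, since tired patients may skip more. After rerunning everything, I will compare rejection rate, H, reliability, latent variance and difficulty spread with the undeleted versions.

The evidence behind this plan is limited, so those simulations are my check on magnitudes. If skipping does track fatigue, I cannot promise that every index is accurate.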